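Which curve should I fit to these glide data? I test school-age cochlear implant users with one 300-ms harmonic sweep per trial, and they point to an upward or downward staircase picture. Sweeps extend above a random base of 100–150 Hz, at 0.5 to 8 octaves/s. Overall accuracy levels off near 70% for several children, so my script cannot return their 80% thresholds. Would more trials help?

Split your scores by direction first. Listeners partly equate high with "up", even with random bases, and your fastest falls start highest. If those worsen with rate, or the directions slope oppositely against base, you have a bias that more trials cannot remove.

Retest with odd-one-out: present a reference followed by its duplicate and its reversal, randomly ordered over one frequency range, and ask which was different. Children may still plateau, so allow generous lapses and take the threshold at d′ = 0.77, here meaning about 65% correct in both directions.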